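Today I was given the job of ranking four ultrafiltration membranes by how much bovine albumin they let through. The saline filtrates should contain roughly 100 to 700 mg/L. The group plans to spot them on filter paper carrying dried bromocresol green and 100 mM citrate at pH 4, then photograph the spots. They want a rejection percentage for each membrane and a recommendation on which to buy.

Rejection is 100 × (1 − filtrate concentration ÷ feed concentration), so my ranking depends on resolving similar filtrates. This recipe could blur them. On paper, the customary pH 4 can give a slope two to three times shallower than pH 5, and 100 mM citrate can bend the curve.

I will therefore start with 2.5 mM dye in 10 mM citrate at pH 5. In one session I will run triplicate standards at pH 4, 5 and 6, reading the red channel at 15 minutes. I will compare slope, linear range and detection limit, which is 3.3 × intercept standard deviation ÷ slope magnitude. A greenish blank is acceptable, but pH 6 may be linear over too narrow a range. These expectations come from limited evidence, hence the comparison.

Then I will vary buffer strength, recheck pH after any large change, and compare spiked filtrate with saline standards. Only then will I measure filtrates and diluted feed, calling membranes different only where the gap exceeds replicate and calibration uncertainty.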